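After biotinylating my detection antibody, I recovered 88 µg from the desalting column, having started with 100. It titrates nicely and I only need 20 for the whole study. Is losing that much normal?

Yes, that's normal, and 88% is a good recovery at this scale. A little antibody always stays on the resin and plastic. It titrates well and you have over four times what you need, so go ahead with the study.

Keep a working aliquot at 4°C and freeze the rest in small portions, so that the whole study uses one batch without repeated thawing.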